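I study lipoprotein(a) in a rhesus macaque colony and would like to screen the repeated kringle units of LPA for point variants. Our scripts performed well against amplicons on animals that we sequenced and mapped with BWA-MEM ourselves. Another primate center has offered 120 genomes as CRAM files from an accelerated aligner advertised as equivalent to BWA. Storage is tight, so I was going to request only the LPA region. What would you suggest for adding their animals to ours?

Those files arose when an aligner assigned each short read to the repeat, a similar neighboring kringle, or somewhere else. Close decisions can shift with software, settings or reference. An LPA slice preserves those decisions: realigning it to one unit cannot recover reads placed elsewhere, while intruding reads become false variants. Advertised equivalence does not establish that your accuracy transfers.

Request raw reads or complete CRAMs with their decoding reference, working in batches to save space. Group each entire file by read name, convert it to paired FASTQ, and remap to the whole macaque genome with your validated BWA version, options and reference. Omit this only if a subset processed both ways gives matching calls.

Then extract within strict repeat boundaries, retaining multimappers, realign to one unit and call low-fraction variants. Align the reference copies and flag differing positions as possible artifacts.

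Support for this advice is limited and comes from humans. Neither human accuracy figures nor the human subtype marker can be assumed to apply, so check some incoming animals with amplicons.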